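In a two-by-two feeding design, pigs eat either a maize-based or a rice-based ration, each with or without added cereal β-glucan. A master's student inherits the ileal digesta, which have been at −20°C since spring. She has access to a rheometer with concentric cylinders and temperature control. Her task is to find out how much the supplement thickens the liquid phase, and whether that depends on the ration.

**1. Most people would simply thaw, spin and measure. Why is that inadequate here?**

After frozen storage, digesta rich in β-glucan can read just like the controls, so she could miss a very large effect altogether. The likely explanation is that freezing aggregates the polymer and mild thawing fails to dissolve it again. She needs readings before and after heating to interpret a negative result.

**2. What should she do, from freezer to final calculation?**

She should thaw and mix each sample, set some whole digesta aside, and centrifuge the rest for 10 minutes at 12,000 × g. She then divides the supernatant. One portion stays unheated, while the other gets the decisive treatment of 10 minutes at 80°C in a sealed tube, followed by mixing and cooling. All four groups are handled alike.

She measures both portions under identical conditions, such as 20°C and 129 s⁻¹, using cylinders that can accommodate a rise of more than a hundredfold. She reports both values and calculates, separately for each ration:

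Effect = heated supplemented viscosity − heated control viscosity.

An unheated control would inflate the answer, because controls also become about twice as viscous. Log-transformed data or a gamma model with a log link will handle the wide spread.

**3. What remains uncertain, and how can she check it?**

The mechanism is unconfirmed, and these checks rest on reasoning. Spinning might discard aggregates, so she should first pilot heating before versus after centrifugation, then keep one order. Heating whole digesta may, however, extract polymer that never dissolved in the gut. Lichenase should thin a heated, cooled aliquot if β-glucan is responsible. With new digesta, she could estimate recovery by dividing stored readings, heated and unheated, by fresh ones. Her results describe recoverable thickening, exclude insoluble particles and may differ from viscosity inside the pig.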